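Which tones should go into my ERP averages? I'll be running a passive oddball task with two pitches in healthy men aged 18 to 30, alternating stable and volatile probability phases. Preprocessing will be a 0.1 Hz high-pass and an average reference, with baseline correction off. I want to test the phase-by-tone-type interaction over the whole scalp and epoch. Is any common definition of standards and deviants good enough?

The definition matters here. With your settings, the popular rule requiring five repeats shows the overall mismatch negativity well, but sometimes misses that it is bigger in stable phases. Use tones preceded by at least two identical ones, calling changes deviants and repeats standards. Then discard surplus standards until the counts agree at every preceding run length. If twenty deviants follow runs of three, for example, keep twenty standards that also follow three. Lock in both the minimum and the matching before running your test.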